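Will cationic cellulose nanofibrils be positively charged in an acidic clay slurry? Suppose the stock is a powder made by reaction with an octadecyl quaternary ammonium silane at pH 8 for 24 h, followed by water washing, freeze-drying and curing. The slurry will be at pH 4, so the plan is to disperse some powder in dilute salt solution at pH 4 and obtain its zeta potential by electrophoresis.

The powder has already been reacted at pH 8 and cured, so pH 4 enters only as the condition of measurement. Trouble arises when pH 4 is the condition of treatment. In one type of nanofibril, and possibly others, reacting there and washing with water before curing leaves essentially no silane. This stock is past that stage, and the ordinary measurement applies.

The method follows from how the signal arises. A charged particle in an electric field E drifts at a velocity v, giving a mobility u = v/E. Balancing the electrical force against viscous drag, for a thin double layer, gives the Smoluchowski relation ζ = ηu/ε. Here η is the liquid's viscosity and ε is its absolute permittivity. Mobility depends on the surrounding pH and salt, so the test liquid should resemble the slurry.

1. Prepare a salt solution near the slurry's ionic strength. Leave out the clay, which would contribute its own signal.

2. Disperse a little powder in it, adjust to pH 4 with dilute hydrochloric acid, and wait for the pH to steady.

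3. Let coarse material settle and sample the liquid above it. The pH 8 product contains particles of about 10 µm, which can sink during a run. The reading will describe the fraction that stays suspended.

4. Prepare untreated fibrils identically to provide a baseline.

5. Load the cell without bubbles, equilibrate at 25 °C, and measure mobility in three separately prepared dispersions of each material.

6. Convert mobility to zeta potential. For slender fibrils the magnitude is an apparent value, but the sign follows directly from the direction of travel. Movement toward the negative electrode means positive charge.

Raising the test liquid to pH 8 would describe a condition that the fibrils will not meet in this slurry. Measure at pH 4 as planned.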